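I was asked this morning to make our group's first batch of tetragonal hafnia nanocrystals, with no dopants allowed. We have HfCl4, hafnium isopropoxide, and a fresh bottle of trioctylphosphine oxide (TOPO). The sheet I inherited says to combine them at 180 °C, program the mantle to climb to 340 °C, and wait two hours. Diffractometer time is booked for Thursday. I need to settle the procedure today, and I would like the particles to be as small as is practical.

A quick run from that sheet would hand me monoclinic rods, despite reaching a suitable final temperature. Nucleation probably starts during the climb, where elongated growth is favored. I will therefore heat 10 g of degassed TOPO by itself under argon, then tip in the premixed dry solids, 2 mmol of each, all at once with hard stirring, behind a shield in the hood. Addition anywhere from 340 to 390 °C should give tetragonal dots. I will choose 390 °C, since it keeps that phase and makes them slightly smaller. Thursday's pattern will be my check.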